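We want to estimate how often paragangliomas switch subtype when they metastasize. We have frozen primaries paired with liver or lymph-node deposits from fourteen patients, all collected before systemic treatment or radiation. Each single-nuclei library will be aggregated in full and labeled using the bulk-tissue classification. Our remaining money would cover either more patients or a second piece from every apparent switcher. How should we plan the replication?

Therapy-induced change is the objection you'll hear most, but your specimens all predate treatment. What affects replication more is that each measurement combines the thing you care about with its surroundings, and the surroundings differ systematically between the groups. An error of that sort recurs on repetition, so agreement between replicates can make it more convincing.

A nodal deposit brings lymphocytes and a liver deposit brings hepatocytes. Their share of recovered nuclei probably won't mirror their share of bulk RNA, and abundant normal nuclei can carry an aggregate toward different reference samples. You could overestimate switching, then spend your reserve confirming it with second pieces containing the same host tissue.

Settle how profiles are built before choosing what to repeat. Use only neoplastic nuclei for the main subtype call, even though the classification was derived from whole tumors. Identify them through markers and inferred copy-number changes, exclude host-organ, immune, stromal and sustentacular cells, and sum raw counts for each lesion. Retain the full aggregate as a comparison and note the neoplastic fraction.

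The benefit hasn't been consistent across labs, so spend a little on matched bulk from tumor-rich primaries and deposits to check which construction agrees better. Where few neoplastic nuclei remain, resample them and leave unstable calls unassigned. Then buy second pieces for those unassigned lesions and for switches that persist in the neoplastic profiles, and put the balance into more patients.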